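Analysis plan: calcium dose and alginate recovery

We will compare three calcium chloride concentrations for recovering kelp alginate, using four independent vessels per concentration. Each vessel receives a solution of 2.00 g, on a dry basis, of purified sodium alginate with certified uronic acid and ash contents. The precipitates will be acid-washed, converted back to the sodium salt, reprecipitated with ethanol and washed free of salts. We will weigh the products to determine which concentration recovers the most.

A hasty calculation would count residual moisture as product, or compare a calcium salt with the sodium salt originally added. Drying and the planned conversion deal with both errors.

A much larger error arises when calcium is added to a mild acid or alkali extract of whole seaweed. That pellet can be mostly non-alginate and must be quantified by its sugars. Our vessels, however, contain purified alginate of certified composition, with no co-extracted fucoidan or laminarin, and added salts are washed out. We will therefore determine recovery by weight.

1. We will record the certificate and exact dry input mass for each vessel, using one lot throughout so that starting composition is constant.
2. We will assign concentrations and processing order at random. Solution volume, temperature, mixing and contact time will be held constant.
3. We will collect, convert and wash all products identically, recording any spills, so that handling does not favour one concentration.
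4. We will dry each product to constant mass in a tared dish, cooling it in a desiccator before every weighing.
5. We will calculate recovery (%) as 100 × dry sodium alginate recovered ÷ dry sodium alginate added. Hydrolysis and sugar-based corrections are unnecessary because input and output are the same purified substance.
6. We will rewash and redry any product whose recovery exceeds 100% by more than weighing uncertainty, and report both readings.
7. We will show every vessel's result and the mean for each concentration. We will compare concentrations by one-way analysis of variance, inspect the residuals, and give Tukey-adjusted 95% confidence intervals for the differences.
8. We will recommend the concentration with the highest recovery if those intervals support a difference, and otherwise report that the ranking is unresolved.

Alginate left in solution or lost in washing will count as unrecovered. The results will be described as recovery of purified sodium alginate through the complete procedure.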